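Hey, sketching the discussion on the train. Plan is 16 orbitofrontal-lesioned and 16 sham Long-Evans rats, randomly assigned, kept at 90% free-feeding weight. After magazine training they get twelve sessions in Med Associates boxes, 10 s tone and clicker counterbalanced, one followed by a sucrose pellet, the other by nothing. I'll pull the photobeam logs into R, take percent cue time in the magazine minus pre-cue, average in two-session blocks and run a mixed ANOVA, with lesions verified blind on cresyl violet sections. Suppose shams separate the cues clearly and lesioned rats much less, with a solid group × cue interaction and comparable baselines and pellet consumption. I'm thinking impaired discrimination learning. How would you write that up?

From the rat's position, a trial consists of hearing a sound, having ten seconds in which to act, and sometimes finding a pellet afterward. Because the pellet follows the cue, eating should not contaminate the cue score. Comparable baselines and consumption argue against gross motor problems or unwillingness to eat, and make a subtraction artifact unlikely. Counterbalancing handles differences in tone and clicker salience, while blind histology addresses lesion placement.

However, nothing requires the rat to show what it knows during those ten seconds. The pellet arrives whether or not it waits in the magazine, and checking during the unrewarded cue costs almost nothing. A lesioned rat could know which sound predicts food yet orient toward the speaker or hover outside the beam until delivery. The beam cannot record that, but does percent time even capture everything it does record? A rat that enters and waits scores highly. One that darts in several times, or arrives promptly and backs out, accumulates little time even if it does so only for the rewarded sound. If the lesion shifts rats toward those styles, you could get your interaction with discrimination intact, and with normal baselines and consumption.

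The logs already hold what you need to test this. Before writing the claim, extract entries and first-entry latency for each trial, counting no visit as 10 s and fixing one rule for rats already inside at onset. Run the same group × cue analysis on both and report them beside time, with each rat's curves, since different rats may discriminate on different measures. If lesioned rats separate the cues poorly on all three, write that the lesion impaired discrimination. If entries or latency separate the cues as well as in shams, write that it changed the form of the response.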